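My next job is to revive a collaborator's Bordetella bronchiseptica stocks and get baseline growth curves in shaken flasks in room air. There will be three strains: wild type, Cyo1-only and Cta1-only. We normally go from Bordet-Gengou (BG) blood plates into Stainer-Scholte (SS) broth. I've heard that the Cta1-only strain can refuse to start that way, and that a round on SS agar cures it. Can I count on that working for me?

Yes. This is the very strain, broth and atmosphere that the remedy applies to. Cta1-only cells lifted from BG can leave SS broth completely clear, whereas cells passaged on SS agar grow in it. Once they are going, I should see a rate near that of wild type. Our normal routine could have me telling the collaborator that a perfectly good stock won't grow.

I can't say why the extra plate helps. Perhaps the mutant's gene expression leaves it touchy about its last medium, or perhaps its little BG colonies just don't put enough live cells on the loop. I doubt that it involves picking up another mutation. I don't need to settle that to write a schedule.

First I'll streak the stocks on BG with 6% defibrinated sheep blood at 37°C. Wild type should be ready in two days, but I'll give the Cta1-only plate at least three before judging it.

Next I'll restreak on SS agar, again at 37°C, and wait for pickable colonies. Wild type and Cyo1-only could go directly into broth, but their curves will share a graph with Cta1-only. One more plate each is a small price for identical handling.

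From those colonies I'll inoculate supplemented SS broth and grow the starters for 18 hours at 37°C. Then I'll dilute each to an OD600 of 0.1, shake at the same temperature, and begin reading.

If I do viable counts on BG, I must remember that a healthy curve doesn't mean fast colonies. The strain can still lag on that agar after broth culture, so those plates also get 72 hours or more.

For later routine cultures, the other two strains can go back to direct transfer. For these curves all three go through SS agar, and I'll label the Cta1-only box "always start broth from SS plates."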